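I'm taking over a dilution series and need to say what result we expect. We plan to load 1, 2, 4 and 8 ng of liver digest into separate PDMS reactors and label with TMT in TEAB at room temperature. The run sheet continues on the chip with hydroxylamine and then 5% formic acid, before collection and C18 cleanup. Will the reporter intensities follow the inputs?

They should if every reactor gives up the same fraction of its contents. That assumes a procedure borrowed from tubes leaves this very different container working properly. Reagents that are harmless to one plastic needn't be harmless to the next, and here the container is also the plumbing.

The hydroxylamine is my concern. With formic acid after it, PDMS can develop bubbles and discoloured channels, probably reflecting polymer damage. Displaced sample would pull individual points down, and I might mistake that for a nonlinear instrument response. I have no figure for the size of the loss.

I'll rewrite the sheet with Tris, which prevents this and lets me keep both TEAB and the acid. Three volumes of reaction get one volume of 200 mM Tris, pH 8. They shake for sixty minutes to allow for slow mixing, then get four volumes of 10% formic acid.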